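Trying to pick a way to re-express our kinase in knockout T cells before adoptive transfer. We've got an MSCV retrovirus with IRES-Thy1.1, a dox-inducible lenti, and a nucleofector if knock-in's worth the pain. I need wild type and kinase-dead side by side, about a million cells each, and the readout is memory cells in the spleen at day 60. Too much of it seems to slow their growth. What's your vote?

I'd vote for MSCV with IRES-Thy1.1, sorted for low, matched expression. It readily gives a million cells and generally stays on in memory cells.

1. Assuming mouse cells, activate 3 to 5 million per construct for 24 hours, then spinfect at about 800 g for 90 minutes at 32°C on RetroNectin. Include empty vector.
2. Titrate to roughly 20 to 30% transduction, so most positive cells carry one copy.
3. Two days later, sort the same low to middling Thy1.1 window for each construct, avoiding the dimmest cells. Blot against wild-type T cells, since the marker only approximates kinase level and kinase-dead protein may be less stable.
4. Transfer equal numbers promptly, ideally cotransferring congenically distinct wild-type and kinase-dead populations. An independent donor marker also separates silencing from cell loss.
5. Bleed around days 8 and 30, so you can distinguish poor expansion from poor memory formation. Falling Thy1.1 intensity relative to empty vector suggests selection against the kinase.

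Pilot the sort and blot before committing mice. If even dim cells overexpress or grow slowly, knock-in at the endogenous locus becomes worth the pain, provided the knockout left its promoter intact. I'd only choose the inducible lenti to ask when the kinase is needed, as it transduces mouse T cells poorly and rtTA can provoke rejection.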